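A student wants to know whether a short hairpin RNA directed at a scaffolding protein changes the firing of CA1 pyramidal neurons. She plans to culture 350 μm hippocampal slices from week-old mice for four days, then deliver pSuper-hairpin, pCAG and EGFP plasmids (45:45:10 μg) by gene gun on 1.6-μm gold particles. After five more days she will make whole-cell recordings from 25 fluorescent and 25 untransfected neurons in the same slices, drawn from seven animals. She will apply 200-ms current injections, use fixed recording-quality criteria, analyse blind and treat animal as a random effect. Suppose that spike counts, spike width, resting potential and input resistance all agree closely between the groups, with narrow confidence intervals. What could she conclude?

She could conclude that five days of transfection with this hairpin construct has no appreciable effect on the evoked firing or measured membrane properties of CA1 pyramidal neurons in these cultures. The confidence intervals state how large an effect could have been missed.

The comparison is strong because both groups come from the same slices and so share their culture history and recording conditions. Fixed quality criteria and blind analysis limit bias, while treating animal as a random effect avoids counting related cells as independent. Narrow intervals make this evidence of similarity, which a nonsignificant test alone would not provide.

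One might wonder about using untransfected neighbours instead of a scrambled hairpin. The fluorescent cells have also received a gold particle and express EGFP, so a difference between groups would have had several possible causes. For those factors to hide a hairpin effect, however, they would have to oppose it almost exactly on every measure it affected. That is unlikely, and the missing scrambled control does not undermine this result. Nor is it likely that many green cells lack the hairpin plasmid, since the plasmids travel on the same particles and the hairpin is supplied in 4.5-fold excess over EGFP by mass.

The conclusion concerns the hairpin, which is what she asked about. The further claim that the scaffolding protein is unnecessary for normal firing would require evidence that the protein was substantially depleted by day five.

She can report that spike counts during 200-ms current steps, spike width, resting potential and input resistance were unchanged, giving the estimated difference and confidence interval for each.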